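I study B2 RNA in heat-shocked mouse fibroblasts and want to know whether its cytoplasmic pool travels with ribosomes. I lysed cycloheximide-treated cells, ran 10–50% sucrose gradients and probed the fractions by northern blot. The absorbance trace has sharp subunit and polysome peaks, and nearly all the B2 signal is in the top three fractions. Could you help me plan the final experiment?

A sharp trace shows that the ribosomes survived, but a loosely bound RNA can still fall off during lysis and centrifugation. Cross-link the cells before calling B2 free. The light fixation used for translation factors may be far too weak.

After cycloheximide treatment, rock cells for 10 minutes at room temperature in serum-free medium with 0, 0.5, 1 or 2% methanol-free formaldehyde, and include one higher dose. Add glycine to 100 mM, wash promptly in cold PBS and resuspend in detergent lysis buffer. Sonicate on ice, five times for 10 seconds at about 30% output. Fixed cells need this to break open, and their polysomes withstand it. Clear, filter and run your gradients.

For each dose, divide the B2 signal at 40S and heavier by its total. Choose the dose where that share plateaus, or the highest that lyses efficiently, even though peaks broaden. About 2% is a starting estimate from a different RNA.

Check that eIF3 remains concentrated at 40S and an unrelated small RNA stays light. Confirm any comigration with an unfixed pull-down.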